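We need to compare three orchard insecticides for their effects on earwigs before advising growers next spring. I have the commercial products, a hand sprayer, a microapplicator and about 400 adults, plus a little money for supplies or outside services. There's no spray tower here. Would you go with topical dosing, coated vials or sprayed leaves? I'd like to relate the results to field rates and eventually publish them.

I'd use sprayed leaves, since they suit formulated products and relate most directly to field rates. A hand sprayer is publishable if you measure what it deposits.

- Calibrate to about 2 mg of spray per cm² (200 L/ha) by weighing cards immediately after spraying, and mix to deliver the intended g/ha. Fix the pressure, distance and pass speed.
- With 400 adults, test each product at full, half and quarter field rate, plus a water control and a toxic reference. Thirty per treatment uses 330, leaving some for a pilot.
- Spray previously untreated orchard leaves, let them dry, and confine earwigs individually with food and water at about 20°C. Balance the sexes and spread replicates over three independently mixed runs.
- Score normal, moribund and dead at 1, 2, 7 and 14 days, moving them to clean dishes after 48 hours. Earwigs can recover or die late.

Line the dish floor with leaf and coat the walls with Fluon so they can't avoid the residue. Spend the money on residue analysis of spare leaves, frozen once dry, which lets you compare your exposure with orchard deposits. A pack's active content can differ from its label, so have the full-rate sprays analysed too if funds allow. Otherwise, request lot certificates and report active ingredient rates as nominal.

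Topical dosing is better if you need LD50s per insect. Coated vials suit resistance monitoring, but formulations coat glass unevenly. If a product acts mainly by ingestion, spray the food too.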